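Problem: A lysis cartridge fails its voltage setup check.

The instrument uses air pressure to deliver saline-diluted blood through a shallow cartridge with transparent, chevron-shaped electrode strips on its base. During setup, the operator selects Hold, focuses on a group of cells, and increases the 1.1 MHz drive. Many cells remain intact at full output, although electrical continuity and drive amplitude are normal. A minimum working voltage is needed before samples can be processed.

Likely cause: Hold stops the liquid. Negative dielectrophoresis then gathers cells over the middles of the strips, away from the strong edge fields that they would cross during delivery. A working cartridge can fail this check.

Remedy: Calibrate during continuous delivery.

1. Measure the flow rate and divide by channel cross-section to obtain speed. Adjust the pressure for about 1–2 mm/s.
2. Check that intact cells reach the exit with the drive off.
3. Apply full output and wait several passage times, each equal to channel length divided by speed.
4. Accept the setting if cells are visible entering, absent leaving, and not building up between. They must reappear when the drive stops.
5. Cool the cartridge, reduce by about 1 V, and repeat until cells escape.
6. Record the lowest accepted voltage for each delivery speed, and confirm it by counting effluent cells.

Caution: Do not extend Hold to force lysis, because heat alone can rupture cells. Reject runs with outlet temperatures approaching 50 °C. If flowing cells survive full output, try slower delivery.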